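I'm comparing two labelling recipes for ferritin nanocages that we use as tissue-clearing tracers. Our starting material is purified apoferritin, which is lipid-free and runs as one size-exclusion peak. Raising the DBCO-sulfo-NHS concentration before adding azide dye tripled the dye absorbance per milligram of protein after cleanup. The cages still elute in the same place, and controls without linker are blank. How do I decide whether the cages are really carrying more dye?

Most people would compare dye-to-protein ratios, and here that is right. A stronger bulk signal can deceive in cell-derived Gag particle preparations, where co-purifying vesicles may receive almost all the extra label. Your lipid-free protein contains no such vesicles.

For each recipe, calculate dye molarity from absorbance, and measure protein with an assay unaffected by the label. Divide subunit molarity by 24 to get cage molarity, then divide dye by cages. If the increase holds in replicate reactions, accept it as higher loading on ferritin.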